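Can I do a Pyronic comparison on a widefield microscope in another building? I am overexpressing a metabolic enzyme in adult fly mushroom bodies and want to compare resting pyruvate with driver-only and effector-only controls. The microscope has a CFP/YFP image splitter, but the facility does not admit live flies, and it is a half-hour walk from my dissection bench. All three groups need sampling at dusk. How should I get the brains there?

People usually rush living brains over in saline, but their metabolism can drift on the way. Fix them at your bench instead, because relative resting differences can survive. Dissect in PBS with equally short delays, give every group 30 minutes in ice-cold 4% paraformaldehyde, rinse and mount identically. Compare background-corrected YFP/CFP by lobe, using one value per brain. Higher means less pyruvate. Evidence is limited, so check your setup with identically processed and transported Laconic brains bathed in 40 mM lactate or PBS. Lactate should lower their ratio.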